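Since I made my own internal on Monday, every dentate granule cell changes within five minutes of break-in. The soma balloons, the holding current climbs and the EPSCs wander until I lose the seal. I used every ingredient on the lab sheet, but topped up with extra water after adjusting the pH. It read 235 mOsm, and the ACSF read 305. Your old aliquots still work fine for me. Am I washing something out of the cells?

Your internal is almost certainly too dilute. At 235 mOsm it sits 70 below your ACSF, and the extra water has diluted everything, including the buffer and ATP. Ordinary washout would happen with the old aliquots too.

One detail doesn't fit: a hypotonic internal should shrink cells, whereas swelling usually means a hypertonic one. The reading could therefore be wrong, or there may also be a weighing or stock error. Either way, I'd replace the batch.

1. Calibrate the osmometer with fresh standards, then measure the new internal, an old aliquot and the ACSF together.
2. Check your calculations against the bottles, especially salt forms, hydrates and stock concentrations.
3. Remake it in about 80% of the final volume. Add ATP and GTP last, on ice, then bring the pH to 7.2 to 7.3 with KOH or CsOH, matching your main cation.
4. Add water in small steps, measuring as you go, until you match the old aliquots, typically 280 to 295 mOsm. Landing far from the expected volume points to an ingredient error.
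5. Filter, freeze in aliquots and recheck one after thawing.

Alternate old and new internal on the same slices for twenty minutes per cell. If only the new one fails, remake it with fresh stocks while a colleague checks each step. Exclude the recordings made with Monday's batch.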